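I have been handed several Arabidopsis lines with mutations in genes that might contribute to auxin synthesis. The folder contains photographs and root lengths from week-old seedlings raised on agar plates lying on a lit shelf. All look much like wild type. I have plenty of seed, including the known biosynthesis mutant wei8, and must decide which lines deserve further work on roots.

I cannot discard anything yet, because even wei8 looks nearly normal grown flat in light. I need vertical plates, kept dark for three days and then continuously lit for four. That schedule shortens wei8 roots on flat plates, but standing them upright brings out disrupted gravitropism and degenerating meristems. I will sow wild type and wei8 beside every line, then score root direction and tip organization. Evidence for this enhancement is narrow, so I will check my controls first. Unless wei8 is clearly defective, a healthy candidate tells me nothing.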